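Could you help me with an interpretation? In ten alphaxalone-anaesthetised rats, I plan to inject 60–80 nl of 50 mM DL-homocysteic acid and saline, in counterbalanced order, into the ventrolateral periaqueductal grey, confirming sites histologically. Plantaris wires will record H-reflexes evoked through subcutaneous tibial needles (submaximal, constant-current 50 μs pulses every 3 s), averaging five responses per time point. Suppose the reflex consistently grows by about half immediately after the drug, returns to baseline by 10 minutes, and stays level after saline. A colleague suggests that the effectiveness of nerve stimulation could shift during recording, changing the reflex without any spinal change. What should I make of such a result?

Your colleague's mechanism is physically reasonable. With a submaximal pulse, a small change in the current reaching the nerve recruits a different number of Ia afferents and alters the reflex. The question is whether that could produce your particular pattern.

Needle creep or gradual tissue changes would follow elapsed time, and disturbance from injecting would accompany saline too. With the order counterbalanced, neither should produce a rise that starts just after the drug, disappears within ten minutes and is absent after saline. Constant-current stimulation also compensates for changes in electrode impedance, including any caused by altered blood flow.

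The remaining route is for the drug itself to move the limb and needles. That movement would have to improve stimulation consistently across ten separately placed sets of needles, and then undo itself in each rat. Displacement could as easily weaken stimulation as strengthen it, and would often leave a shifted baseline. These rats are also anaesthetised, and ventrolateral periaqueductal grey activation favours immobility. By contrast, a rapid effect that fades over minutes is just what a small injection of an excitatory amino acid should produce.

If your pulses evoke a direct M-wave, it will already be in the same plantaris traces, and showing its amplitude alongside the H-reflex is the usual way to document stable stimulation. I would expect it to stay level. For the analysis, treat each rat as one replicate and compare its drug and saline time courses.

I would read the result as a real, transient facilitation of the spinal H-reflex, by about 50%, following activation of the ventrolateral periaqueductal grey, whether through more excitable motoneurones or stronger Ia transmission onto them. A shift in stimulus effectiveness is an unlikely explanation.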